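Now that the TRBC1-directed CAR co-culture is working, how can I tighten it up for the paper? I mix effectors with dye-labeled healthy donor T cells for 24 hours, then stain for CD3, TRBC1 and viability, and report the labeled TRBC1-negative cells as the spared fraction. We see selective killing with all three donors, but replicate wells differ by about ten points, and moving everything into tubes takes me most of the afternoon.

I'd identify the spared cells with a TRBC2 stain and report absolute counts. CAR engagement can mask or downregulate TRBC1, so your negative gate may include surviving TRBC1 cells.

1. Stain for TRBC1 and TRBC2 together, checking that neither loses signal alongside your CD3 clone. A weak TRBC2 stain can make spared cells look double negative. Clone performance varies between labs, so first check that untreated αβ T cells give two distinct clusters with only a few percent double negatives. Gate on live, dye-positive singlets without requiring bright CD3, and report double negatives separately.

2. Culture, stain and acquire in one 96-well U-bottom plate. Try 50,000 targets in 200 µL, in triplicate, using master mixes, a multichannel and PBS in the edge wells. Without a plate loader, transfer to racked cluster tubes at the end.

3. Add counting beads just before acquisition and mix each well. Consistent washes and buffer containing 2 mM EDTA should reduce scatter from cell loss and conjugates.

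4. Run effector-to-target ratios from 1:4 to 4:1, with targets alone and matched untransduced effectors. Express each subset's survival relative to its count with untransduced effectors, which accounts for alloreactivity and background death.

5. Plot each donor separately, using donors as your biological replicates.

If many double negatives remain, confirm killing with separately labeled TRBC1 and TRBC2 targets, each enriched by depleting the other subset. The dyes then identify them whatever happens to the receptor.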